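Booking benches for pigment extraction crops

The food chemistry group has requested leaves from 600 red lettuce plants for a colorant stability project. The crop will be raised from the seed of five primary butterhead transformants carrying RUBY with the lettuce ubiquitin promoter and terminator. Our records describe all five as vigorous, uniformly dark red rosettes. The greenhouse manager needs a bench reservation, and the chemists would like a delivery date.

Uniform dark red color with this cassette warns of poor seed set, apparently from male sterility. Five parents may supply only 0–250 selfed seeds altogether, against the usual 5,000 or more.

1. Hold off on the date, because 600 red plants will probably take more parents or another generation. Healthy growth and yellow pollen do not change that forecast.
2. Plant successive batches of wild type now, so that working pollen is available throughout flowering.
3. Wipe it onto the transformants' stigmas from the first bloom, since they can still bear crossed seed. Mark those heads, harvest in about two weeks, and let the rest self.
4. Reserve benches only after counting filled seed, as crosses also give just tens per line. Multiply the count by germination rate and pigmented fraction, which for one insertion is 1/2 after crossing or 3/4 after selfing. Thus 200 crossed seeds would supply about 100 red plants if all germinated.
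5. Log each parent's yield before scheduling another round, because these allowances rest on sparse evidence.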